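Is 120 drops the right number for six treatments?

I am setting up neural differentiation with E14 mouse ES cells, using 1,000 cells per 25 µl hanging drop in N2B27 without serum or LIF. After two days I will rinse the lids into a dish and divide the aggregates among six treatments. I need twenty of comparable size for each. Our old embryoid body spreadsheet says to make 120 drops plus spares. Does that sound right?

Since you need comparable sizes, use non-adherent, round-bottomed 96-well plates. Your spreadsheet assumes that each drop gathers into a single body, as it does in serum with LIF. In N2B27, a 1,000-cell drop usually gives several bodies of different sizes, so you could end up with hundreds of smaller, poorly matched aggregates.

Seed a counted suspension into 120 wells plus spares. Check at 48 hours that each contains one aggregate, and keep them apart so they cannot fuse. If you also want elongation, begin near 300 cells per well and test roughly 200–800 for your line.

Should you have to stay with drops, run a pilot and photograph about ten just before rinsing. Call the average count per drop k. The number of drops needed is then 120 ÷ (k × fraction recovered), although this supplies only the number you want, with sizes still mixed. Record every diameter, including the small ones. Support for this behaviour is thin and descriptive, so take k and the spread from your own images.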